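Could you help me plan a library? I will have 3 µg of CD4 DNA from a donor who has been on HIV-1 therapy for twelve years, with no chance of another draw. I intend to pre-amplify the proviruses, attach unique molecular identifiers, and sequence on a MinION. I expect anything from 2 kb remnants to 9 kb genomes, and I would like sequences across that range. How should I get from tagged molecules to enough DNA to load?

Keep all sizes together and amplify in four rounds of ten cycles, using LongAmp Taq, universal primers and ten-minute extensions at 65°C. After each round, clean with 1.0× beads and elute in 30 µl, carrying 10 µl into fresh mix when another round follows. You will get enough DNA for the MinION, with bands retained from 700 bp to 10 kb. Separating sizes to protect the 9 kb genomes would cost you irreplaceable material, and they survive this schedule anyway. Take the final eluate straight into library preparation.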